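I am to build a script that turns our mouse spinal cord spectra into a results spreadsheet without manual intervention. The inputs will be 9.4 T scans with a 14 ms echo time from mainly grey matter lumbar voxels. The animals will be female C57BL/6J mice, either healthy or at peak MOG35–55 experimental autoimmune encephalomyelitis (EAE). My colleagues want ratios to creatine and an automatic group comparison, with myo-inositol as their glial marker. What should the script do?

Before anything else, I must make the default basis set include glycine as well as myo-inositol. They overlap at 3.56 ppm, and cord is rich in glycine, whose fitted value gains about 30% at peak EAE. With a basis lacking it, my script could label that gain as gliosis in every batch.

Each spectrum will be fitted with and without glycine, and I will save both residuals and the correlation between the two estimates. A flat residual alone must not count as a pass.

I will start with a 0.2 to 4.2 ppm window and reject fit standard deviations above 15%. I have no grounds to call those settings optimal, so they will stay editable. Rejection counts must print by group. Most EAE myo-inositol fits will fail, and the script must never translate that into "unchanged", since it could be rising.

An increase will be labelled "probably glycine" only when adding glycine improves the fit and its estimates are reliable and separable in both groups. Every other case will be exported as "glycine plus myo-inositol".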